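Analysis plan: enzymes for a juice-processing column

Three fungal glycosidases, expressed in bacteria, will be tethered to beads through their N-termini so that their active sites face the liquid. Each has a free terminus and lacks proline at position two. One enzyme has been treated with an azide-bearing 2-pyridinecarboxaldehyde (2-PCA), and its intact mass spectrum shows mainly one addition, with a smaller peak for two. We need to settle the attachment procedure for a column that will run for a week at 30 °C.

Intact mass counts labels without locating them. Even 2-PCAs can form lasting adducts away from both the terminus and lysines, and selectivity and stability change with each enzyme–reagent pairing. How often this happens is unknown, so we will test each enzyme.

Two 2-PCAs, a triazolecarbaldehyde and an oxazoline, which can also modify lysines, will be compared using 50 µM enzyme and 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. Spectra will bracket a 24-hour dialysis at 4 °C. Single-label yield will equal singly modified intensity over the intensity of all forms, unmodified included.

Wherever double additions persist, the single addition will also be suspect, and we will map it by digestion and tandem mass spectrometry or drop that pairing.

Conjugates will then spend a week at 4 °C and 30 °C under dialysis, because leftover reagent hides detachment. Loss will be 1 − (current labeled fraction / initial labeled fraction). Each enzyme will receive the reagent that leaves the most correctly placed single label, confirmed with the final linker.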